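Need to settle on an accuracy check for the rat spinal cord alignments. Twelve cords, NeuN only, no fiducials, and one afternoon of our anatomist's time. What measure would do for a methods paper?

Use target registration error: the distance in micrometres between landmarks your anatomist marks and their atlas counterparts after alignment. These points must play no part in fitting.

Take three sections per cord, spanning your levels, with five landmarks each: the central canal and both dorsal and ventral horn tips, defined beforehand. Have the anatomist work on raw NeuN images without overlays.

Marking error can dominate, and repeats miss consistent mistakes. If your atlas has tissue images, reserve time to mark about 20 landmarks blind on sections simulated from it with known tilts and warps. Register these with unchanged settings, and report anatomist, algorithm (a best case) and combined errors separately. Time permitting, repeat a shuffled 20% of the 180 real points.

Report each cord's median and the median and range across the twelve cords, labelled as combined marking and alignment error, plus any repeat-marking error. Treat the cord as your sample unit.

If your claim concerns regional boundaries, grey matter outline distance is more relevant, but tracing takes longer, so manage with one section per cord.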